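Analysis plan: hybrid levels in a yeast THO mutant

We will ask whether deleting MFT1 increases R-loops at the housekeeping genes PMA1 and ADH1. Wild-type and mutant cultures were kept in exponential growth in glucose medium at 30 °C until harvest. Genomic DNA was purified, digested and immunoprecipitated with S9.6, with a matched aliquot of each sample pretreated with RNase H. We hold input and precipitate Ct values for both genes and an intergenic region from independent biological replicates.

We will analyze these DRIP data in the standard way. The assay can give false negatives at genes switched on minutes before harvest, probably because their hybrids do not withstand extraction, and that circumstance would call for crosslinked immunoprecipitation of tagged RNase H1. Here both targets are transcribed constitutively and growth conditions were constant. DRIP is suited to stable hybrids at such genes, so no change of assay is needed.

For each amplicon, percent input will be calculated as 100 × f × 2^(Ct_input − Ct_IP), where f is the amount of input material relative to the amount used for precipitation. Technical replicates will be averaged first, leaving the independent culture as the unit of analysis. Signal will be attributed to hybrids when it exceeds the intergenic level and drops substantially after RNase H pretreatment.

Genotypes will be compared at each gene using Welch's t-test on log-transformed percent input, with Holm correction for the two genes. We will report mutant-to-wild-type ratios with 95% confidence intervals and plot every culture beside its RNase H control.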